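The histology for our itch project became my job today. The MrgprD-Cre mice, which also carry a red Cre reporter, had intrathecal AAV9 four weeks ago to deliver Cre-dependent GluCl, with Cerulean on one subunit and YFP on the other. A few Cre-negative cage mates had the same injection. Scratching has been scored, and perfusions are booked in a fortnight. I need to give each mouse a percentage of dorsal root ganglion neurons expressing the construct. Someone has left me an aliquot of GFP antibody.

A neuron can contain readily detectable viral mRNA while holding too little tagged GluCl to score, even after antibody staining. Perhaps a membrane fusion simply accumulates less than free GFP does. If I rely on that aliquot, I risk numbers that reflect my choice of cutoff and miss real positives. I will therefore base the count on amplified in situ hybridisation.

Ordering comes first, since everything must arrive before the perfusions. I need the kit, positive and negative control probes, and an eGFP probe. That should recognise both tags, although I must check whether ours were recoded.

I will cut fixed cryosections with RNase-free tools, apply hydrogen peroxide and then protease, and hybridise for two hours at 40°C. Matching sections will go through the same run with the negative probe, while the positive probe will tell me whether the RNA survived. After amplification, I will develop with a tyramide dye well separated from the red reporter and costain for neurons. The reporter may need its own antibody after protease.

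Next I will lock the imaging settings, draw around neurons and record each one's intensity. The negative-probe sections set the bar at their mean background plus two standard deviations. Each mouse's result is the number of neurons clearing that bar divided by all those measured, and I want roughly 300 or more.

The injected cage mates get identical treatment. They are my measure of leak, which naive tissue could never provide. I will also check overlap with the red reporter and hybridise some spinal cord to look for spread.

My column heading will be "neurons with mRNA for either subunit", because I cannot separate the tags or infer functional channels.

The warning about antibodies is only qualitative, so I will try the aliquot on neighbouring sections. I would trust it in future only if it gives clearly separate positives and agrees with the probe.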